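Testing conditioned reinforcement with an ethanol cue

A conditioned reinforcement test asks whether rats will learn a new response to earn a Pavlovian cue. It is natural to fit nose-poke apertures and trust the first session, which is least affected by extinction. With a lever that predicted unsweetened 15% ethanol, however, that session can miss the effect. In non-deprived male Long-Evans rats, preference for the active aperture shows up only in some later sessions, and only in sign-trackers, the rats that engage the lever during training. It can appear in the second and third tests but not the fourth, or in the fourth alone.

The preference depends on pairing the lever with ethanol, as rats given both unpaired show none. The reason for the early miss isn't established. Exploration of new apertures may mask the preference, or a weak, steady effect may simply reach significance in some sessions and not others.

Plan about four daily tests. After Pavlovian training, identify sign-trackers, replace the fluid port with the lever and fit an aperture on each side. Test paired and unpaired rats without ethanol. Present the lever for 2.5 seconds after each of the first three active pokes, then on a variable-ratio 2 schedule. Inactive pokes do nothing. Run for 30 minutes from the first active poke, stopping at 60 minutes if none occurs. Brief habituation to the apertures a day earlier is optional, but it does not ensure a first-test effect.

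Expect total poking to fall across sessions. Paired rats activate the earned lever more than unpaired rats from the first test onward, even without a detectable aperture preference. This shows attraction to the cue, but does not establish reinforcement.

Compare active minus inactive pokes between groups, choosing comparisons beforehand and correcting for multiple tests. Four sessions do not guarantee a significant combined result, and significance in one session but not another does not show that preference changed.

Results differ between laboratories. With food cues, the effect is commonly found in one session with no habituation described, and it is strongest in sign-trackers but not always confined to them. A single test remains reasonable there. Don't assume either pattern for other drugs, or that the ethanol timing carries over to females, other strains or other response devices.

Check the timing in your own setup by plotting your first cohort's active minus inactive pokes by session and group, with confidence intervals. Show sign-trackers separately.

If the first test with an ethanol cue shows no preference, finish all four before deciding whether the cue is a reinforcer.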